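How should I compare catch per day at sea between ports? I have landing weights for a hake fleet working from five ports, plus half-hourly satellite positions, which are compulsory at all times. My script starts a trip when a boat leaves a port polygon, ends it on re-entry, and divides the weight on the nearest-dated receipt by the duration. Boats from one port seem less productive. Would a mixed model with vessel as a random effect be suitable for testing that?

Possibly, but check your denominator first. Even with compulsory reporting, something like one trip in eight can lack an in-port position at its start or end. When an entire call is missed, you divide one landing by two trips plus the time moored, which can more than halve the rate. If silences cluster at one port, they could create your difference. Flagging those trips leaves their effort unknown, and dropping them may bias the comparison.

Tabulate gaps by port. If they matter, remove impossible positions and calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port on either side of the gap and v is cruising speed. Declare a call when the boat was heading in, is next seen heading out, and had time to stop. Tune this for each port on known trips.

Match receipts by vessel, date and fishing area, rejecting ports the boat couldn't have reached. End the first trip d1/v after the silence begins, and start the second d2/v before it ends. Check against any observer times, then recalculate rates and fit your model.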